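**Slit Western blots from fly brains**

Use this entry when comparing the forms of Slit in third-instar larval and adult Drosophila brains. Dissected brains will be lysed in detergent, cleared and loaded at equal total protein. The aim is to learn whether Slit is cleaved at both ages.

A quick verdict of "uncleaved" could overlook real processing. In some fly embryo extracts, Slit-C seldom shows despite cleavage, so brains need checking.

1. Pilot your extraction at each age, because even embryo results differ between labs.
2. Probe both ends of Slit, because Slit-N reveals cleavage when Slit-C is missing.
3. Inspect near 40 and 80 kDa, because embryonic Slit-C can run at either position.
4. Run a positive control if neither fragment appears, because detection may have failed.
5. Record cleavage at each age showing Slit-N, and enter missing Slit-C as "undetected".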